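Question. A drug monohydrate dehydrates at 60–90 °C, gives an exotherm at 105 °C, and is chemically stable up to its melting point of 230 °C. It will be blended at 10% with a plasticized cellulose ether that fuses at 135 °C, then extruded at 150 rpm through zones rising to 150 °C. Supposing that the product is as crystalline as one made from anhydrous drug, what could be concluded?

Model answer. Drug degradation is the obvious worry in extrusion, but this compound tolerates 80 °C more than the hottest zone. More telling is that the two starting forms may become identical before the carrier can act on either. A transient difference leaves no trace in a process that starts after it has vanished.

The hydrate may turn disordered on drying and recrystallize at 105 °C, so that the polymer meets anhydrous crystals in both runs. Equal products would show only that preblending gives no benefit. Dismissing the hydrate would be premature.

To settle it, melt polymer and plasticizer upstream, cool the melt to about 80 °C, and introduce the hydrate through its own feeder just ahead of intensive kneading. Adjust the plasticizer to give roughly 1,000–10,000 Pa·s there. Repeat with anhydrous drug. If this hydrate offers usable disorder, its product should contain fewer crystals between crossed polarizers.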